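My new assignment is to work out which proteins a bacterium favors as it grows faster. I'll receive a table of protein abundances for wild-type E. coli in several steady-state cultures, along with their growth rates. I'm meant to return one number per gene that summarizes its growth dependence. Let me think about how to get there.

The number is easy to compute: it's the slope of ln(copy fraction) against growth rate. But another good table would give me different numbers, and something like a third to a half of genes won't hold one sign across datasets. That includes nearly flat genes, and the share climbs as more datasets are compared. A tight fit in my table won't tell me which genes hold up.

So most of my effort should go into finding independent wild-type, steady-state datasets, with plenty of conditions and at least a twofold growth range apiece. I'll match gene identifiers, process them alike, and fit each on its own. Then I can lay the slopes side by side and inspect their signs and spread.

If a single number is still wanted, I'll supply Σ(k/SE²)/Σ(1/SE²) for genes present in most sources, where k is each slope and SE its standard error. I'll make sure a small source isn't dominating by luck, and call it a weighted average of these datasets. Conflicting slopes will all be shown, and I'll flag anything found only once as unconfirmed.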